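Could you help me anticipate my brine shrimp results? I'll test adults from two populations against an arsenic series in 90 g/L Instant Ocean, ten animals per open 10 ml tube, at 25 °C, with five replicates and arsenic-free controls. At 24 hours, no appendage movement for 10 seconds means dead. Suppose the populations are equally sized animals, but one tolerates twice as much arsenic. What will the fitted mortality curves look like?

Small, static mortality tests were largely developed on tiny animals such as Daphnia neonates and Artemia nauplii. They assume that the animals barely alter their water, that the toxicant stays dissolved, and that stillness means death. Your adults swim and beat their limbs continuously, so the endpoint transfers well, but the first two assumptions deserve a look.

Oxygen is the closer call. Your brine holds roughly 5 mg/L, or 50 µg per tube, and ten adults could use that in a few hours, so you are relying on resupply from the air. The tubes are open, however, and swimming stirs the water and brings the animals to the surface. Adult Artemia also tolerate low oxygen unusually well. I would expect oxygen to fall somewhat, but to distort your comparison it would have to become nearly lethal or sensitise one population much more than the other. Equally sized animals should impose similar demands, and your arsenic-free controls, where all ten keep respiring, will reveal any suffocation. Milder stress could shift both absolute LC50s a little while leaving their ratio largely intact.

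The other question is whether calcium and magnesium in the brine could precipitate arsenic and flatten the top of the curves. That is mainly a concern for concentrated arsenate at high pH. It is unlikely to matter at tens of mg/L near pH 8, and both populations receive the same solutions.

You should therefore see two sigmoid curves against log concentration, rising from near zero mortality towards 100%, provided your series spans both ranges. The tolerant population's curve will lie about 0.30 log10 units to the right, with an LC50 about twice as high. If individual tolerance varies similarly within each population, the curves will be roughly parallel. Fifty animals per concentration should resolve that shift comfortably.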